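It is in the right place, so it must be working. That inference fails for lamins, the proteins that weave a lining for the nucleus. A mutant that weaves badly can still line up at the edge, tethered by its greasy tail.

Plant immune receptors set a similar trap. Delete the region that detects a microbial protein, and the two may still be fished out together, because other regions sustain the association. Each signal outlives the interaction it supposedly reports.

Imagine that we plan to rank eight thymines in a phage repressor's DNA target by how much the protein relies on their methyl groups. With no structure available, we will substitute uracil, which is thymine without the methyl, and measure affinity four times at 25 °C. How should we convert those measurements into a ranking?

Affinity, too, counts every way of holding on. If the protein can bend the altered DNA into a new grip, that grip acts like the lamin's tail, and an important methyl sinks down the list.

Uracil can indeed leave binding almost untouched at a recognised methyl, although compensation is only the likely explanation and the evidence is narrow. Before ranking, obtain a second estimate at each position by comparing cytosine with 5-methylcytosine, both paired with guanine. Then map where the enzyme DNase I cuts each duplex, with and without protein. Wherever uracil changes the pattern only in the bound DNA, leave its value out of the ranking.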